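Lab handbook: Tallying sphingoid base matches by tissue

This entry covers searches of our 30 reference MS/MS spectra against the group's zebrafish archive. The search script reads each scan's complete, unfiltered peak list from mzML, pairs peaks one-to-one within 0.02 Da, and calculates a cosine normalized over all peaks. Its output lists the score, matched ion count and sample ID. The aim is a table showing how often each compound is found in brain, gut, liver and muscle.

Search scores need recalculating when a fast indexed tool has compared simplified spectra, because dropped peaks can conceal disagreement and inflate counts. Our script already scores complete spectra, so a second calculation would return the same numbers. Use its scores directly.

1. Filter the output to cosines above 0.7 with at least three matched ions. The ion requirement keeps one shared fragment from carrying a match.

2. View mirror plots near the cutoff, and inspect sparse spectra individually. The thresholds are starting values, and some adducts yield only two ions.

3. Merge the passing rows with the tissue sheet and count each sample once per compound. Repeated scans would otherwise give some samples extra weight. Say in the caption that the counts refer to samples.

4. Break the results down by instrument, because matching may favor the one used for the references.

5. Describe the assignments as putative, and confirm important ones with standards run under identical conditions. Isomers can fragment alike. Noisy or mixed scans can also miss the cutoff, so an empty cell does not establish absence.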